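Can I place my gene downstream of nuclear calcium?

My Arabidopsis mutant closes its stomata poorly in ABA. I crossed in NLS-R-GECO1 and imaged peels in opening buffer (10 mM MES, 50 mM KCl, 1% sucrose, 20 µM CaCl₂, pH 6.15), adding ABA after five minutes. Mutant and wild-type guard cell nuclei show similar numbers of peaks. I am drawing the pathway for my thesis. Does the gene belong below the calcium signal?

You cannot place it yet. That 20 µM CaCl₂ can generate nuclear peaks by itself, so a mutant with a weak ABA response may look normal.

Open the stomata as before, then record a five-minute baseline in otherwise identical buffer lacking CaCl₂. Apply ABA without restoring calcium, and compare the genotypes again.

Support for this comes from a single lab, so run both buffers with vehicle for the entire recording time. Without calcium, wild type should stay flat under vehicle and still respond to ABA. Draw your pathway after that.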